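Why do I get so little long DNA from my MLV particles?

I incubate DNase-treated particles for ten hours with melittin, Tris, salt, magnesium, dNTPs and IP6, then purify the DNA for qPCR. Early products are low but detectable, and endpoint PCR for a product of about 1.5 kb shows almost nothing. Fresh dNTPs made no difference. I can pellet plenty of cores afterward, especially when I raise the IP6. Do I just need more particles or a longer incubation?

Best answer: Add ribonucleotides before changing anything else. Although the product is DNA, melittin-treated MLV needs millimolar rNTPs to make it efficiently, and long products suffer badly in their absence.

The simplest fix is 6.7 mM ATP or 6.7 mM CTP from a neutralized stock. For the full mixture, use 6.7 mM ATP, 1.75 mM GTP, 0.7 mM UTP and 0.18 mM CTP. Don't economize, because a fifth of those amounts is far too little. Keep MgCl₂ at 3.3 mM, even though the nucleotides exceed it, unless you have tested a change.

Your pellets are misleading you. High IP6, GTP and UTP each stabilize cores, yet none restores full synthesis. Bring IP6 back to 40–80 µM, since DNA yield drops above about 160 µM while core recovery keeps climbing. Stay at ten hours for now, as early and intermediate products can decline with longer incubation.

The rNTP effect is unexplained and has been established in just one buffer system. Confirm it in yours by running the old and supplemented mixes together, with a no-dNTP tube for background.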